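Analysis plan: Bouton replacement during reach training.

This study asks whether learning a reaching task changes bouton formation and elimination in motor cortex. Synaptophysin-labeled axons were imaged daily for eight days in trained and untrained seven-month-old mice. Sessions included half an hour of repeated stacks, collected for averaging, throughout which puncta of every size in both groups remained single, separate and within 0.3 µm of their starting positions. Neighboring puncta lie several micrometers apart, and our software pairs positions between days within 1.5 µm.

We will match individual boutons between consecutive days and calculate conventional turnover rates.

That approach overstates turnover when puncta relocate, split or merge between sessions, as they do within minutes in developing axons. Here the boutons are mature, and the repeated stacks show them holding position well inside the pairing radius in both groups. We can therefore treat location as a marker of identity.

Stacks will be aligned using vessels and axonal branch points, and detection settings will remain constant. Sessions affected by regrowing bone or a shift in average punctum intensity will be removed. An observer blind to training will confirm that the parent axon is visible wherever a bouton is scored as new or missing.

For each interval, formation will be 100 × new boutons/boutons on the earlier day, and elimination will be 100 × lost boutons/boutons on the earlier day. We will also report the fraction of first-day boutons surviving to each later session. Group comparisons will use a mixed model with training and day as fixed effects and fields nested within mice.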